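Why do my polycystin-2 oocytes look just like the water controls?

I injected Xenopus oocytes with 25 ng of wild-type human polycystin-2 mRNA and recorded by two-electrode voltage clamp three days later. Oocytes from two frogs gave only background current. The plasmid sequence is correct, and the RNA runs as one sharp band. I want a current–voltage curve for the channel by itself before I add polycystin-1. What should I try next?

Best answer: Give them a week. Wild-type polycystin-2 can conduct by itself, but even a large dose looks silent at days 3–5, possibly because it reaches the surface slowly.

Inject 90 ng per oocyte (50 nL at 1.8 µg/µL), prepare plenty of spares, and record on day 7 beside equally old water controls. Use buffered 100 mM NaCl without added calcium, since calcium reduces the current. Hold at −50 mV, apply 400 ms steps from −100 to +100 mV in 20 mV increments, and measure at the end of each step.

Aging oocytes can leak, so also co-inject the dominant-negative mutant D643K at 1:1. It should suppress your current while leaving background unchanged when injected alone.

Resist switching to the gain-of-function mutant F604P. Polycystin-1 carrying an immunoglobulin kappa signal peptide roughly doubles wild-type current but lowers F604P inward current, so your next experiment could point the wrong way.

This timing comes from one laboratory, which shook its oocytes continuously. Check it by trying 30, 60, 90 and 120 ng on days 5 and 7.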